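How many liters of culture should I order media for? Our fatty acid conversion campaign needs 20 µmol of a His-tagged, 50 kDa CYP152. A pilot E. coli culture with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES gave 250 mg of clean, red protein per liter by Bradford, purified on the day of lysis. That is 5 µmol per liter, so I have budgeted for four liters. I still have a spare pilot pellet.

Bradford counts P450 molecules whether or not they contain heme, and a heavily expressed CYP152 may be only about half filled even in a culture supplemented like yours. Four liters might therefore supply just 10 µmol of catalyst.

You can recover part of that shortfall before the column. Lyse the spare pellet, clarify it, and remove nucleic acids with 0.1% (v/v) polyethylenimine and another spin. Split the supernatant. To one half, add 0.02 mg hemin for every mg of total protein and leave it for 16 hours, preferably at 4 °C. Centrifuge, run Ni-NTA, and desalt. Purify the other half directly, because the benefit is known for few enzymes and needs confirming for yours.

Quantify heme in both by pyridine hemochromagen. That assay includes nonspecifically bound hemin, so also check turnover and the fatty acid shift toward 390 nm. Then divide 20 µmol by the µmol of holoenzyme recovered per liter of culture.

Treatment should give about three-quarters occupancy and 1.5-fold more holoenzyme. Provisionally, budget six liters and an extra day, against about eight liters without it.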